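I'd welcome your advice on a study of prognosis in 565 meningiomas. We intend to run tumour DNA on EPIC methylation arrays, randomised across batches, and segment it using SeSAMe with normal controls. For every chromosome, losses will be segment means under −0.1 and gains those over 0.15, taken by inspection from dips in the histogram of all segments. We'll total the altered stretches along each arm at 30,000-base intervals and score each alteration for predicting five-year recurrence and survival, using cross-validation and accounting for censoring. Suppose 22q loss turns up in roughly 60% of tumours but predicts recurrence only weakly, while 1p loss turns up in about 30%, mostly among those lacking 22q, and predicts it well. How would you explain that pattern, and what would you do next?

Between tumour and score, a deletion's signal is diluted by normal cells and unaffected subclones, compressed by the array, and then reduced to a yes or no. Your cutoffs could therefore miss faint losses or pool them with deep ones. To explain the weak 22q result, however, they would have to misclassify many tumours. A clonal single-copy loss at 70% purity gives a theoretical log2 ratio near −0.6, comfortably beyond −0.1 even after compression. Meningiomas are usually tumour-rich, 22q loss is usually clonal, and 60% is about the expected frequency, so this is unlikely.

Totalling along the arm also discards position, so a focal deletion could be undercounted. Losses of 22q and 1p are typically broad, however, so that should affect few cases.

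The likeliest explanation is the order of tumour evolution. Loss of 22q removes a copy of NF2 early and is shared by indolent and aggressive tumours, so it separates them poorly. Loss of 1p usually comes later on that background and marks progression. On your figures, up to half of the tumours with 22q loss also have 1p loss, and the remainder dilute its predictive value. The nesting supports this order without proving it.

Next, compare recurrence for neither loss, 22q alone and both, reporting the few 1p-only cases separately. I expect most of the excess risk to lie with both. Test whether 1p adds to grade, extent of resection, radiotherapy and overall copy number burden, check stability across nearby cutoffs, and validate in an independent cohort.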